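At a glance, I'd call a mycobacterial gene essential if it could be deleted only with a spare copy present. Yet cells lacking both copies can grow well. Possibly the spare merely helps mutants through selection.

I'd also misjudge AirID, a biotin-attaching enzyme that labels other proteins but not detectably itself, perhaps lacking reachable lysines. Viability and catalysis both go unnoticed when showing them takes something else as well.

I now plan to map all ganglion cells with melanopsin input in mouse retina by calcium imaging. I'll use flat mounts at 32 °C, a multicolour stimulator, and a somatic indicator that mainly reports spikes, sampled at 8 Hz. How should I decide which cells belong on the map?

If I simply blocked synapses, firing would become my selection step or reachable lysine, needed on top of photocurrent. Weak cells would probably stay dark. On electrode arrays, blockade can find just a third of candidates, although labs disagree. For imaging this is only a suspicion, which I'll check with two classifiers.

Before drugs, I'll interleave 10 s melanopsin-high and melanopsin-low steps, cone-matched and both saturating rods. I'll require a larger late response to the high spectrum without a matching onset difference, first verifying that my indicator resolves the onset. Blockade comes next. If it undercounts, spectral-only cells should be commoner than in melanopsin knockouts. I'll map cells passing either test as candidates, since the two may pick out nearly separate populations.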